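The LysM-EGFP mouse is meant to let you tell two immune cells apart by brightness: neutrophils glow strongly, monocytes moderately. In a spleen with established Listeria infection, however, the two largely overlap, possibly because activation changes the reporter. A rule that sorts cells in one setting can admit strangers in another.

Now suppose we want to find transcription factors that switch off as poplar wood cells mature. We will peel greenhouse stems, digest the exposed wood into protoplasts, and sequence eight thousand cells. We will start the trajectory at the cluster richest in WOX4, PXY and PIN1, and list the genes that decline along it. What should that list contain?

Here too, a borrowed signature decides identity, so any cell sharing it inherits the name. The three genes are our brightness threshold, and ray parenchyma is our monocyte, because poplar rays happen to express them all. Peeling also removes most cambial initials, so rays may rank highest. The ray lineage would then run backward, and your list could contain genes that actually rise with maturation.

Laboratories differ on this, so test it in your material. In situ signal near the cambium won't suffice, since rays pass through young xylem. Microdissect rays, vessels and fibers, and correlate each cluster with their whole transcriptomes. Name clusters where correlation and shared upregulated genes agree. If your intended root matches rays, make it an endpoint, and seek the origins among the remaining clusters before listing any genes.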